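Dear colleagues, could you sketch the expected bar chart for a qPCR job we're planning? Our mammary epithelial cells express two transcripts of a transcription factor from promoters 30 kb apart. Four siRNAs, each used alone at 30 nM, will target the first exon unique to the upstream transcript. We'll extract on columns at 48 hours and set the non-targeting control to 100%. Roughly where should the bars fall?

Your design separates two products of one gene by sequence and by origin, which makes it natural to think of them as independent. Yet interference with one such product often shows up in the other. Whether the cell is compensating or the treatment is acting by an indirect route remains unresolved.

The obvious sketch would have four low upstream bars beside four downstream bars at 100%. Judged against it, a real downstream rise could be dismissed as bad pipetting, and a dip could make you throw out a useful siRNA.

We would draw the upstream bars unevenly, with most below 50%, but wouldn't count on all reaching 30%. The downstream bars may sit above or below control, generally nearer to it than their upstream partners, and some may not move. Each siRNA tends to repeat its own effect on the unmatched transcript, even across separate promoters. We can't supply directions or heights before a pilot.

Please submit three independent transfections, each including an extra control transfection so that we can see ordinary scatter. We'll assay both transcripts and a shared region for every siRNA, and plot the upstream-to-downstream ratio as well. A downstream shift that recurs outside that scatter should be reported as real. Count an siRNA as selective when the upstream transcript falls both against control and against its sibling, and as a whole-gene knockdown when both drop about equally.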